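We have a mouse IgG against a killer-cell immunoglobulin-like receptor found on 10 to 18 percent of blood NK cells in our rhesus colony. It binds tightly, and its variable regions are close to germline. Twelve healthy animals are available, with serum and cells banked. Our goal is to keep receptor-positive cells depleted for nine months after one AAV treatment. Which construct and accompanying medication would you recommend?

Mouse origin alone does not condemn a vectored antibody in macaques. The familiar rapid losses involve HIV antibodies, whose heavy somatic mutation correlates with anti-drug antibodies, so they may badly overpredict trouble for your clone. I would use no immunosuppressive medication, which perturbs NK cells, and no framework grafting, which endangers affinity.

Build a chimera from your existing variable domains and rhesus constant regions, choosing IgG1 with half-life-extending LS substitutions and a C-terminal heavy-chain tag. Express it from a CMV enhancer/chicken beta-actin promoter, with furin-P2A between chains and three miR-142 target sites in the 3′ untranslated region. Use your banked samples to find AAV9-seronegative animals whose allotypes all bind. Give a few of them AAV9 at 3 × 10^12 genome copies/kg, split among six intramuscular sites.

Expect near-complete blood depletion within weeks, and verify it by tag staining. Slight anti-drug reactivity around peak expression warrants redesign only if it builds as antibody collapses and cells rebound. Treat this as a pilot, since the supporting evidence covers just one antibody in SIV-infected animals.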